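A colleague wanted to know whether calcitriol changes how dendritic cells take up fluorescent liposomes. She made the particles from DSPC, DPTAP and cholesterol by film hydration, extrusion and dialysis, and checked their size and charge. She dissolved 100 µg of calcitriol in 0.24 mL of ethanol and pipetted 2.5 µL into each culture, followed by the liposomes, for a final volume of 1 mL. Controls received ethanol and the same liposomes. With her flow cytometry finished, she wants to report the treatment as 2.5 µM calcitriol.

A hasty review would cut her stated dose fiftyfold, and that would be wrong. Such a shortfall occurs when calcitriol is dried into a DSPC and cholesterol film and then taken through extrusion and dialysis. Only around 2% stays with those vesicles, whatever their charge, against around 60% when unsaturated DOPC is used. Those approximate values come from one laboratory, and anyone loading the drug that way should check the product by chromatography.

Her calcitriol, however, went straight from ethanol into the cultures. It never entered the extruder or the dialysis bag, so neither could have removed it. Ordinary dilution arithmetic applies, and the review needs only the usual steps.

First, confirm the stock. One microgram of calcitriol is about 2.4 nanomoles, so its concentration is 2.4 × 100 / 0.24, or 1,000 µM.

Second, confirm the dilution. Adding 2.5 µL to make 1 mL is a 400-fold dilution, which gives 2.5 µM.

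Third, check the controls. Treated cultures contain 0.25% ethanol, and the controls should contain that same amount, along with an equal lipid dose from the same batch. Her design provides for this comparison.

Fourth, analyse uptake normally. She should gate on live single cells, subtract background fluorescence, and compare treated and control cultures from the same cell preparation. Independent preparations are the replicates.

Finally, describe the order of addition in the methods, so that readers can see that the drug was supplied in solution. As with any compound added to medium, the stated value is the total concentration added.

She has no reason to apply a retention factor or to remake the particles with DOPC. Changing the phospholipid would alter the very particles whose uptake she set out to measure. Her description of the treatment as 2.5 µM calcitriol is correct, and she can go ahead with the report.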